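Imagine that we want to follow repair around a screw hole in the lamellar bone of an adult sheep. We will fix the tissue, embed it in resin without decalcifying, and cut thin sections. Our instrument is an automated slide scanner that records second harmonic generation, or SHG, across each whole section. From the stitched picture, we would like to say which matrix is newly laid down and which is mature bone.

Call the brightest matrix the most mature, and you may have the order backwards. Deep osteoid, the unmineralized layer lying against bone, has sparse fibrils, yet it can outshine its densely fibrillar neighbor. Its signal most likely comes from collagen molecules that are already ordered. It also carries the glow roughly 8 µm past the mineral, so your mineralization front would be misplaced too. Scanning a larger area cures neither error.

So take a few scanned sections and map their mineral with backscattered electrons. Use those very sections, because the next slice has a different structure. Align on internal features, since osteoid is invisible in high-energy backscatter and the outlines will disagree.

Now ask whether SHG continues beyond the mineral. Then divide osteoid intensity by bone intensity, using unsaturated, background-subtracted patches with matching lamellar orientation. Skip the roughly 10 µm over which mineral rises. Only a ratio above one means your osteoid is brighter.

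If the signal does overrun the mineral, start by taking your labels from the aligned map.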